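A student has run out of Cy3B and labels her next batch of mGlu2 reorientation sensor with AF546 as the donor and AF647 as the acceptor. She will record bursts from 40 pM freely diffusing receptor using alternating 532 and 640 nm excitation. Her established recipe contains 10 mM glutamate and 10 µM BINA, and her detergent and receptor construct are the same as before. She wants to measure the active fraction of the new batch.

Question 1. When does replacing a donor call for less BINA?

It does when the replacement is excited at 488 nm, as AF488 is. BINA produces fluorescent background there, and its huge excess over the protein can conceal bursts. The starting dose then becomes 1 µM, a working value that keeps bursts visible and still supports full reorientation in saturating glutamate.

Question 2. What concentration should this student use, and which fact decides it?

She should keep 10 µM, because she excites her donor at 532 nm. That dose works with both AF546 and Cy3B under green light. Reducing it would alter an established condition to solve a problem she does not have.

Question 3. How does she obtain the active fraction?

She follows her recipe, takes her routine blanks and collects bursts. In each channel she subtracts the background rate multiplied by the burst duration. She then divides the number of active-state bursts by the total from doubly labeled molecules. She can compare that fraction with earlier batches, although the new dye may shift the peak positions.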